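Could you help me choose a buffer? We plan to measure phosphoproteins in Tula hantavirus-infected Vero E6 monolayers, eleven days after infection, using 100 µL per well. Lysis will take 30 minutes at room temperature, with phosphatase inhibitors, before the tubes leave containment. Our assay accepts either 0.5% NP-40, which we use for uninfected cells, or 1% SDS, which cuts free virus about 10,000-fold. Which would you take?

The argument for SDS rests on a measurement made in different surroundings from yours. Simplified conditions can omit whatever helps an organism withstand attack, so treatments look better than they are. Targocil is an example: it stops staphylococci in broth by blocking export of a wall polymer, but in serum that polymer can accumulate despite much higher doses, for unknown reasons.

Your free-virus figure is like the broth result. Applied to a well full of cells, it would have you label infectious tubes as safe.

Take the NP-40. Infected monolayers remain infectious after half an hour in unheated 1% SDS, while 0.5% NP-40 leaves no detectable virus. This is a particular fact about the system, which neither denaturing strength nor cell-free killing predicts. The SDS failure is more certain than the NP-40 success, so validate your whole buffer, inhibitors included, on your densest wells. Dilute and ultrafilter twice at 100 kDa, culture the retained material for at least 7–9 days, and test by immunostained plaque assay. Saline-treated and spiked controls must grow, and every treated replicate must be negative, before you seek approval for release.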